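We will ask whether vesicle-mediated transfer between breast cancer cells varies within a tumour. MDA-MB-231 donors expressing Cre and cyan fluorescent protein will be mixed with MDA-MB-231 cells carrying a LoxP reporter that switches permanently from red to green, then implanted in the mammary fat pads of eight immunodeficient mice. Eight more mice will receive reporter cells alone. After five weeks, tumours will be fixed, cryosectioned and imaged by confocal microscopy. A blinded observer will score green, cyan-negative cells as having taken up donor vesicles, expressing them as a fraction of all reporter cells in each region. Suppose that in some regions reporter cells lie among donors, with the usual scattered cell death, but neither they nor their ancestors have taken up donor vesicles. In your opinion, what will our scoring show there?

Let's follow Cre from the donor to a green cell. It is made as RNA and protein, and most stays in the donor. Some leaves in vesicles, which these reporter cells have not taken up. When a donor dies, its Cre is degraded, cleared by phagocytes, packaged into apoptotic bodies (themselves vesicles) or spilled.

Could that spilled Cre switch a neighbour? Naked RNA meets extracellular ribonucleases and has no efficient way into the cytosol. Free protein must survive dilution and proteases, enter a cell, escape the endosome and reach the nucleus, where four molecules must assemble on two LoxP sites. Most is lost at each step. Purified Cre can enter cultured cells, but appreciable switching generally takes roughly micromolar concentrations, far above what scattered deaths should sustain. Even with five weeks to accumulate events, we should get very few.

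Next, could Cre bypass the extracellular space? It is much too large for gap junctions. Fusion would deliver it, but also brings the cyan gene, so we exclude those hybrids unless they later lose cyan expression. That, or transfer through a nanotube, could yield an occasional green, cyan-negative cell, but nothing here suggests either would be common.

Finally, the reporter could rearrange without Cre. The switch is inherited, so one early event could leave a small green patch. Such events should be rare, and our reporter-only tumours measure them over the same growth period, along with autofluorescence mistaken for green. Every unswitched cell keeps making red protein and enters only our denominator.

So we expect those regions to stay essentially red, with a green, cyan-negative fraction at or near the reporter-only background. Our scoring should correctly show little or no vesicle transfer there, despite the neighbouring donors and ordinary cell death.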